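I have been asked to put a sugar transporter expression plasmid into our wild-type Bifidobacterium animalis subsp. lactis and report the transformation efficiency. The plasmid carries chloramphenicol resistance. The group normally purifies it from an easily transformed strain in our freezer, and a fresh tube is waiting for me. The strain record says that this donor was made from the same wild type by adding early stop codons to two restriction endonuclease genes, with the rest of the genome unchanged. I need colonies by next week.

The donor is the recipient's own derivative, and only its endonuclease genes were changed. Its methyltransferase and specificity genes are intact, so the plasmid should carry the pattern that the wild type recognizes as its own.

I would worry if the tube came from an independent isolate, even one of this subspecies. Foreign methylation can leave restriction sites exposed and make plasmid perform worse than unmethylated DNA. In that situation, without evidence of compatibility, I would prepare it in dam⁻ dcm⁻ E. coli. Here there is no such mismatch, and switching hosts would throw away useful protection. I will use the tube I was given.

I will grow the wild type anaerobically in MRS containing cysteine and 0.2 M sucrose until the OD600 reaches 0.3–0.4. After chilling the culture, I will wash it twice with cold 10% glycerol and concentrate it 75-fold.

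Each 100 µL aliquot will get 250 ng of plasmid and sit on ice for 15 minutes. I will run three of these, plus an aliquot without DNA to check the selection. I will pulse them in 1 mm cuvettes for about 5 ms, starting at 1.5 kV and adjusting only if this strain needs it.

The cells then go into 0.9 mL of broth for 2.5 hours of anaerobic recovery at 37°C. I will spread measured portions on agar with 10 µg/mL chloramphenicol and incubate the plates anaerobically for two to three days.

For the report, I will divide the colony count by the micrograms added times the fraction plated. If I spread 100 µL of the 1 mL recovery, that denominator is 0.25 × 0.1, or 0.025 µg. The transformants will have an untouched wild-type chromosome, since only the plasmid passed through the mutant. I can start the overnight culture today.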